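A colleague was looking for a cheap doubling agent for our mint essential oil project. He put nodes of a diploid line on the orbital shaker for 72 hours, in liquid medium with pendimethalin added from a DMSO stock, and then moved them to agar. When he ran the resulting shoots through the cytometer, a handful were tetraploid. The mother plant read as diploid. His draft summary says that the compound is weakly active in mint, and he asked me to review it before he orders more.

Most people would start as he did, by comparing the shoots with the mother plant and attributing any change to the compound. But the mother plant never spent three days swirling in medium and DMSO. That handling can yield tetraploids and mixoploids with no antimitotic present, even in axillary shoots. An inactive compound could therefore look weakly active. The evidence for such background doubling is limited and may not extend to mint, so he needs to check his own line.

I recommended the following repeat.

1. Test untreated stock shoots for mixoploidy that is already there.
2. Divide one batch of nodes among several concentrations and a solvent-only group. Keep the DMSO level, shaking, exposure time and later transfers the same throughout.
3. Make the solvent-only group as large as each of the others. If none of n shoots is polyploid, the background could still be about 3/n at 95% confidence. He needs roughly 60 screened shoots to exclude 5%, plus spare nodes to cover deaths.
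4. Put one shoot from every survivor through the same cytometry, including the solvent-only group. This is the step that decides the question. Tally tetraploids, mixoploids and octoploids separately.
5. Express tetraploid yield per starting node and per survivor. Subtract the corresponding control yield, attach a confidence interval, and apply Fisher's exact test to the small counts. Treat mortality the same way, because shaken nodes can die in large numbers without any drug.
6. Examine the trend with concentration. A rise supports activity, while a plateau well above the control may just be saturation.

For now, his summary should read, "Tetraploids were recovered after treatment, but the contribution of pendimethalin is unknown." He has no grounds yet for either adopting or rejecting the compound. Any tetraploids that prove stable can still go forward for oil analysis.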